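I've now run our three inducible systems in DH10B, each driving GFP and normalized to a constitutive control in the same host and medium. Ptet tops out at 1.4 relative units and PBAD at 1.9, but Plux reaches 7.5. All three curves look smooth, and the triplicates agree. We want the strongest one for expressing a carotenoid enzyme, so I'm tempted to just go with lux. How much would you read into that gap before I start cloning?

Lux is probably your strongest, but I wouldn't assume four times more enzyme. The gap is plausible, and reflects promoter strength if the backbone, RBS, 5' leader and GFP variant match. Check those, and that Ptet and PBAD actually plateaued. Glucose in the medium would hold PBAD down, and too much aTc inhibits growth.

Did your control carry LuxR and also get AHL? Together they can repress J23101, the usual reference, and its relatives J23102 and J23104, which would inflate only the lux number. If so, see whether the control's signal per OD falls with dose, and renormalize to the control without AHL.

Also look at your existing OD curves. Slower cells accumulate more stable GFP, so if AHL slows growth, endpoint fluorescence per OD flatters lux. Compare GFP production rates per OD during exponential growth. If the gap survives these checks, believe it.

I'd then go ahead with lux, provided its uninduced signal is low. The strongest expression often doesn't give the most carotenoid, because these enzymes can aggregate, burden the membrane or outrun precursor supply, but you can always turn lux down. Try zero, 1, 3, 10, 100 and 1,000 nM AHL at 30 °C, and choose by extracted pigment and final OD at 24 and 48 hours.

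If lux is leaky, or transformants vary in size or colour, use PBAD, which you can repress with 0.2% glucose during cloning. Ptet is the better fallback if your production medium contains glucose. For long lux cultures, buffer near pH 7, since AHL hydrolyses as rich medium turns alkaline.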